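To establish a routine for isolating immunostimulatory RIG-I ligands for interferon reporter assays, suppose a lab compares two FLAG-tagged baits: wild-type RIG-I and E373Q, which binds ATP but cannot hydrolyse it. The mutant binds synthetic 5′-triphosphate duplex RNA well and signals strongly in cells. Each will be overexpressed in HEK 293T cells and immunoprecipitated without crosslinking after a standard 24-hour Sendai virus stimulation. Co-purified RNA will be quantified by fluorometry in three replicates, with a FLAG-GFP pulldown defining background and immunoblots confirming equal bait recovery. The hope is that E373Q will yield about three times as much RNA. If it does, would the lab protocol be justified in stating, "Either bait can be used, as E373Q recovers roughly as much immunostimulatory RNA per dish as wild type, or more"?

The protocol's claim concerns immunostimulatory activity per dish, whereas fluorometry registers RNA mass. Host RNA contributes to that reading just as viral ligand does, and a potent ligand could be too scarce to affect it. Three times the mass supports the claim only if the mutant's RNA is at least about a third as active per nanogram.

The controls do not establish this. Replicates address scatter, immunoblots exclude unequal bait recovery, and FLAG-GFP measures RNA sticking to the beads, antibody or tag. Inert RNA bound by RIG-I itself passes all three checks.

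The mutation gives a specific reason to expect such RNA. ATP hydrolysis helps RIG-I release unsuitable duplexes, so E373Q is liable to remain on abundant host species, including ribosomal RNA. Binding a synthetic triphosphate duplex shows that it can recognize a ligand, but not that it selects one amid competing RNA. Strong signalling is also inconclusive, because the mutant can signal on host RNA that would not activate a reporter cell's wild-type receptor. That signalling might even restrict Sendai replication over 24 hours, reducing the ligand available.

For illustration, wild type might recover 10 ng containing 2 ng of ligand, while E373Q recovers 30 ng containing 0.3 ng. The hoped-for threefold gain would then conceal a nearly sevenfold loss. The mutant could instead recover plenty of ligand, but the fluorometer would read the same.

The statement is therefore not justified by yield alone. The purified RNAs should first be compared in the interferon reporter assay, using cells with wild-type RIG-I and a dilution series of equal dish equivalents, with the existing FLAG-GFP sample as background. Until E373Q shows comparable or greater activity per dish, the protocol should specify wild type.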